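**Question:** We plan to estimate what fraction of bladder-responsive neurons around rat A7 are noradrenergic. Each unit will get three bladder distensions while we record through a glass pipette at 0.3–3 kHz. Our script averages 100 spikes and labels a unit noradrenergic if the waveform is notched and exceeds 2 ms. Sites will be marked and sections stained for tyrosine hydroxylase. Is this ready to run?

**Best answer:** Your script makes resemblance to the best-known examples a condition of being counted. Whenever real members of a group can lack the required trait, the errors pile up among them, and more sampling won't help. Microbial ecologists meet this when they tune an abundance cutoff on a control containing only plentiful species, then erase the rare inhabitants of a natural sample.

Your unrepresentative standard is the classic locus coeruleus spike. Putative noradrenergic A7 cells often lack its notch, so your fraction will come out low, and you might credit the bladder response to other cell types. Using width alone won't rescue it, because slow ordinary spikes can last just as long.

Change the classifier first. Ordinary spikes stretch in proportion, whereas the noradrenergic type has a disproportionately delayed trough. Orient the main peak upward and measure from a consistent onset to the following zero crossing (D2) and to the trough (D3). Ordinary cells should give D3/D2 near 1.5, and those above about 1.7 are candidates. That boundary hasn't been independently validated, so move it to the gap in your own histogram, blind to bladder responses. Count a candidate as putative noradrenergic only if its site lies among stained neurons.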